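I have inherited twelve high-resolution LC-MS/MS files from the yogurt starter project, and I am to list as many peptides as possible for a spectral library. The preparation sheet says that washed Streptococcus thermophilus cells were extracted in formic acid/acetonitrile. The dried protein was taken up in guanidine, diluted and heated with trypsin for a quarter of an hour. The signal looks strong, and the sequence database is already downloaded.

Files like these come from trypsin working briefly in hot denaturant, where it may leave many sites untouched. The instrument then fragments long peptides with several internal lysines and arginines. If I permit just two missed cleavages, I could lose over half my library without seeing any warning.

I therefore need a view that does not depend on identifications. I will plot M = z × (m/z − 1.0073) for all precursors selected for fragmentation and look for a large share above 3,000 Da.

My opening search will permit five missed cleavages and about 6,000 Da, with room for the lengths and charges involved. On a few typical files, I will then vary only the cleavage limit from two to five at 1% FDR, continuing upward if the count still grows. All twelve get the lowest setting near the plateau. Before any added spectrum enters the library, I want to see extra uncut sites in its match and a score well clear of the decoys.

A doubling or more is plausible, but that expectation rests on a few Gram-negative species, so I must verify it here.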